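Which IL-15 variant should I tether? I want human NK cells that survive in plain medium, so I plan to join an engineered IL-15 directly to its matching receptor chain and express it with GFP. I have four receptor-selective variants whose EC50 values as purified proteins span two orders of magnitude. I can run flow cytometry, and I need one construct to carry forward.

The usual choice is the lowest EC50, but soluble potency can rank fusions backwards. That happens, for unknown reasons, with one orthogonal IL-2 pair in cultured mouse regulatory T cells. Human NK cells need their own test.

Build weak and potent variants on the same several linkers. Leave untransduced cells in each well, remove cytokine, and divide the GFP-positive fraction on day five by that on day one. Stain the GFP-negative cells for phospho-STAT5 too. Carry forward the fusion that enriches most without activating those neighbors, even if another gives brighter signaling.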